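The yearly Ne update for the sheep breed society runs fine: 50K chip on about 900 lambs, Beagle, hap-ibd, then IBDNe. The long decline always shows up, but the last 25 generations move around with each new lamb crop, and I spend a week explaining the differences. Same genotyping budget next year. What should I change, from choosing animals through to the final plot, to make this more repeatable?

The biggest gain will come from sampling more families and pooling years. Each crop overrepresents that season's popular rams, and IBDNe reads those half-sib families as population history.

Spread the 900 chips across flocks in proportion to breeding ewes, with one lamb per dam and about three to five per sire. Add all previous crops, applying the same cap across years, and make this cumulative panel your main analysis.

Phase everything together with a fixed SNP list, sheep genetic map, software versions and seeds. Check hap-ibd's min-markers, because the default 100 spans roughly 6 cM on your chip and loses shorter segments. Try 50 to 70, join broken segments with merge-ibd-segments (0.6 cM gap, one discordant site), and start IBDNe at a 4 cM minimum. Compare once with 6 cM, then freeze the settings.

Run IBDNe on 20 to 50 subsets, each with 80% of the flocks, since its chromosome bootstrap misses variation from animal choice. Plot the median and spread on a log axis, grey out the latest four generations, and overlay last year's curve, reprocessed identically. You can test all this on existing crops first.

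Give the society one headline number, such as the harmonic mean over generations 5 to 25. For current breeding decisions, add the pedigree rate of coancestry, which captures the heavy ram use your cap hides.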